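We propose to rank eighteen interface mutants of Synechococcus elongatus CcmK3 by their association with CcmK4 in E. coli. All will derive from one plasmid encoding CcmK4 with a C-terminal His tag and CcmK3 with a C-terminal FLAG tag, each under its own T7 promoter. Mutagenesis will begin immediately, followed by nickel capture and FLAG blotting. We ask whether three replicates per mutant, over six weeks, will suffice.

Most reviewers would worry about cells losing one of two plasmids, but here both genes travel together.

My concern is that every comparison inherits one untested modification of the parent. An appendage can impair a protein before any deliberate change is made, leaving little activity to lose. In Toxoplasma, a kinase carrying a fluorescent degradation tag can already support gliding poorly, probably because of the tag's bulk, so destroying it makes no further difference and it seems dispensable.

Your parent plasmid could be just such a weakened baseline. If its FLAG band is faint, damaging and harmless mutations will look much alike, and extra replicates will repeat the problem.

There is specific reason to suspect this. Synechocystis CcmK4 appears to be proteolysed when tagged at its C-terminus, and same-end tagging weakens the CcmK3 signal for unknown reasons. That pair works best with N-terminal His on CcmK4 and C-terminal FLAG on CcmK3, but your species may differ.

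Please schedule a screen before mutagenesis. Co-express all four combinations of tag positions, alongside His- and FLAG-tagged CcmK4 together to show efficient mixing. Choose the parent with intact, abundant bait and the strongest partner band, then set replicate numbers from its variability.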